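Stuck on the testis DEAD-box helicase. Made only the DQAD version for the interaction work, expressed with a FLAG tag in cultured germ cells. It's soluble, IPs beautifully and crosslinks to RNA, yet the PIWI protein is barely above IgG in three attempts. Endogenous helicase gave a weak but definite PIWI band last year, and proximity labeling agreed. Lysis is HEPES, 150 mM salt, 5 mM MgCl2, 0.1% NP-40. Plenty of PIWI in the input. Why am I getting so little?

My best bet is the DQAD mutation itself. It is used as a trap because it stalls Vasa on RNA with its PIWI partners, but in another helicase it can weaken partner binding. Yours may be stuck on other RNAs, or at a step before PIWI joins. Good solubility and RNA crosslinking fit either, and your positive IP used wild-type protein.

Make FLAG-tagged wild type and compare it with DQAD at near-endogenous levels, alongside an endogenous IP from the same cells. If only DQAD fails, use wild type for the interaction work.

In the same experiment, try replacing the MgCl2 with 1 mM EDTA in lysis and washes, adding no ATP. Hydrolysis needs magnesium, so chelation may stall wild type before it releases PIWI. Compare this with your magnesium buffer with and without 1 to 2 mM ATP throughout, and try AMP-PNP with wild type, since some partners need nucleotide and others are displaced by it. Judge by PIWI above IgG per recovered bait. Add RNase inhibitor, bind for an hour at 4 °C and wash three times quickly.

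If both tagged proteins fail while endogenous works, suspect the tag or excess bait, and move the tag to the other end or lower expression. If all three fail, the contact is probably lost during handling. If last year's IP used testis, the cultured cells could also lack a bridging Tudor protein or piRNA-loaded PIWI, so include testis lysate.

If recovery stays weak, crosslink cells with 0.1 to 0.2% formaldehyde for ten minutes and quench with 125 mM glycine, or return to proximity labeling, which already detects the association.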